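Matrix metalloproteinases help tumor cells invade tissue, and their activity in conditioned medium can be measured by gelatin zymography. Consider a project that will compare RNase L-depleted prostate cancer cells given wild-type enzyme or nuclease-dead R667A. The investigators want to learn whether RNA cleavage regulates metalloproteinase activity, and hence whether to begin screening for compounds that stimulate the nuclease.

Such data come from substituting one protein for another, and a mutation may alter more than catalysis. R667A cannot restore suppression of migration, yet Y312A, apparently inactivated through an activator contact, can. The evidence stops at that one mutant, so metalloproteinases need their own test. Run both mutants beside vector and wild type, measure expression and cleavage in the cells supplying the medium, and test a nuclease-domain deletion in knockouts. Rescue by both the deletion and a mutant without detectable cleavage makes catalysis dispensable. If all inactive mutants fail, begin screening with catalysis as a working assumption.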